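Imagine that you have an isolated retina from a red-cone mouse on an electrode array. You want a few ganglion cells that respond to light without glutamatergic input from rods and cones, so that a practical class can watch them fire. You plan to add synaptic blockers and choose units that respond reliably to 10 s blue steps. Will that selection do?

A hasty write-up would call these all the melanopsin cells on the array, and that could be badly wrong. In such retinas, blockade with brief steps can miss most putative ones. For a census, you would add a cone-matched spectral test before the drugs and check its benefit yourself, because findings differ among laboratories.

But look at what your class needs. You want a few cells that respond without glutamatergic rod and cone input, and blockade tests exactly that. Missing others costs you nothing. So add the blockers and choose your clear responders.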